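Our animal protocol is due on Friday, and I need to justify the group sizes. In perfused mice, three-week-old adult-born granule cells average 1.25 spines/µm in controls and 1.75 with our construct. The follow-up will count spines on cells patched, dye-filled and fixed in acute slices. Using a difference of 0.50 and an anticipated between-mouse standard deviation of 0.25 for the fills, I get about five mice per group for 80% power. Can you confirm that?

Power the experiment for a difference of 0.28. Despite bright fills, these young cells can show about 45% fewer spines, and the gains reported in sliced CA1 should not be assumed here. Multiplying both means by 0.56 gives 0.70 and 0.98, preserving the 1.4-fold effect while shrinking the gap.

With your standard deviation, a two-sided t test at 0.05 needs about 14 mice per group. The multiplier is weakly established, so budget for a pilot, divide its filled mean by the matched perfused mean, and recalculate using that factor and the observed variability.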